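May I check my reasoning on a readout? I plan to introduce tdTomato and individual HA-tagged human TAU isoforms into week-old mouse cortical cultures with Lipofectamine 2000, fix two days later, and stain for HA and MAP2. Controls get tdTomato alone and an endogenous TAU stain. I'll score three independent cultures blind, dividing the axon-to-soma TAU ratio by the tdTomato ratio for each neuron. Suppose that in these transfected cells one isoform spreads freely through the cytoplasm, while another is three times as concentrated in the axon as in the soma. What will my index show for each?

I'll start with what the division is meant to remove. A thin axon looks dimmer than the soma even at equal concentration, because it puts less cytoplasm in the detection volume. Soluble tdTomato experiences the same geometry in the same neuron, so that factor cancels. Expression level, antibody brightness and channel gain cancel within each axon-to-soma ratio, provided the signals are background-subtracted and unsaturated.

What else differs between TAU and its reference? The nucleus comes to mind first, since tdTomato can enter it while TAU is mostly cytoplasmic. If I outlined the whole soma, I would lower the somatic TAU reading relative to tdTomato and inflate both indices. With a third of the somatic tdTomato signal coming from the nucleus, that would be roughly 1.5-fold. But an ordinary cytoplasmic region beside the nucleus largely avoids this, and the factor would be shared by both isoforms.

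I also wonder whether tdTomato has filled the axon after two days, because a lagging reference would mimic TAU enrichment. Taking a rough diffusion coefficient of 10 square micrometres per second, it covers a few hundred micrometres in hours. Only very distal measurements should suffer appreciably.

Finally, I'm comparing antibody staining with intrinsic fluorescence, so poorer antibody access in the soma wouldn't cancel. Yet these are thin, permeabilised cultures and HA is a small tag on a largely disordered protein, so I see no reason for an access difference anywhere near threefold. HA also reports only the introduced isoform, so endogenous axonal TAU won't contribute.

I therefore expect an index of about 1 for the freely spreading isoform and about 3 for the enriched one, measuring nucleus-free somatic cytoplasm and the same MAP2-negative axon segment in both channels. The endogenous TAU control should come out above 1, confirming that the neurons are sorting TAU, though it needn't match either isoform.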